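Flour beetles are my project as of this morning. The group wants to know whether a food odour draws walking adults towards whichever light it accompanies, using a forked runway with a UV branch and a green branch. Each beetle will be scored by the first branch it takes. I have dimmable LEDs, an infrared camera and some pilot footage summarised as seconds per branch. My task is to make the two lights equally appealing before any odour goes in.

What has to be equal here? Ignoring switching, equal seconds means pU × dU = pG × dG, where p is the fraction entering and d the mean stay. If one light holds beetles twice as long, I would end up dimming it until only a third chose it first. That would build a bias into the very thing we score.

In confined honey bees, the light with longer stays is UV. I cannot assume that for beetles, and the explanation is not proven even in bees, so I need my own measurements.

First, I will fix the readout as first entry and the trial at 60 s. Any time balance I find will apply to that duration only.

Second, I will show each light alone and count the fraction of entrants that leave. Unequal fractions will warn me that entry and time may disagree. A quick approach to a lone light will not tell me which wins when both are on.

Third, I will offer both at several intensity ratios. Against log ratio I will fit the fraction entering UV first and the time index (tU − tG)/(tU + tG). Their balance points are 0.5 and 0, and I will use the former.

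Fourth, fresh beetles must give a first-entry confidence interval within 0.40 to 0.60. I will also plot the fraction in each branch every second, because curves that part and then cross expose biases that cancel in the totals. Balancing entry should leave extra time in the light with longer stays, but that needs checking.

Fifth, if the two balance points differ, further adjustment will probably exchange one bias for the other. I will either change colours or judge the odour against measured control choices and time courses.

Finally, odour-free controls will get exactly the same light exposure, since merely seeing a colour can change preference for it.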